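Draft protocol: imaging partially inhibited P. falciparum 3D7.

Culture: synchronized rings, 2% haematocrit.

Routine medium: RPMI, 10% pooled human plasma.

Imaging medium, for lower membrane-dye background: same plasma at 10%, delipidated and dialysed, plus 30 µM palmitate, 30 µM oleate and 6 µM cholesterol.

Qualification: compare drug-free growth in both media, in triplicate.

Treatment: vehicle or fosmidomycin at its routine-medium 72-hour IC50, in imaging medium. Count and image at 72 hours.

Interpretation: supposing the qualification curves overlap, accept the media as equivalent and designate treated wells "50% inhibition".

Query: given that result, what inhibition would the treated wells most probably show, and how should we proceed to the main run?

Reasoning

Overlapping growth curves would tell me that the imaging medium supports parasites whose own metabolism is intact. They would overlap just as well if the medium lacked something that parasites need only under treatment, so I have to consider what fosmidomycin makes scarce.

It blocks apicoplast isoprenoid precursor synthesis, depriving the parasite of material for protein prenylation, ubiquinone and dolichols. External supplies can soften that block: isopentenyl pyrophosphate bypasses it, and prenyl alcohols such as geranylgeraniol can give partial or temporary rescue. Plasma carries isoprenoid lipids, which delipidation should deplete. Palmitate and oleate cannot replace them, and the parasite cannot turn cholesterol back into prenyl precursors. Untreated parasites would make their own and show no defect, whereas partly inhibited ones could lose a useful supplement. I am unsure how much usable material 10% plasma provides, but near the IC50 even a modest potency shift changes growth appreciably.

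Would anything else move the response? Fosmidomycin is very polar and binds little to plasma proteins, so a change in free drug should be small. RPMI replaces most of the basic nutrients lost through dialysis. Seventy-two hours also allows time for an effect, since fosmidomycin acts in the first cycle and failed reinvasion will lower the counts. Lingering arrested parasites could inflate those counts somewhat, but should do so in either medium.

My expectation is therefore more than 50% inhibition in the treated wells, with moderate confidence in the direction and little in the size. The drug-free qualification cannot justify the proposed label. Before the main run, I would measure 72-hour fosmidomycin dose responses side by side in both media, using the same plasma pool, ring culture and counting method. I would then image at the IC50 measured in imaging medium and label wells by their observed inhibition relative to vehicle in that medium.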